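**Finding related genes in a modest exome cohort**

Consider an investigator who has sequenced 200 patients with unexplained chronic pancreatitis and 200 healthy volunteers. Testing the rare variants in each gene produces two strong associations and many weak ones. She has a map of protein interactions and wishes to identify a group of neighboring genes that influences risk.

HotNet2 addresses this question by filtering a shortlist for connected genes. Calculate Benjamini–Hochberg false discovery rates and choose network genes below 0.5. When fewer than 20 qualify, as usually happens, choose the top 20 regardless of significance. Give them heat equal to −log p, leaving all others at zero.

Tighter cutoffs lose causal genes or prevent the program from running, while local false discovery rate inflections are unstable. Extending to 50 or 100 genes can make most findings false. Because this guidance comes from simulation, check results by repeating every step with permuted labels.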